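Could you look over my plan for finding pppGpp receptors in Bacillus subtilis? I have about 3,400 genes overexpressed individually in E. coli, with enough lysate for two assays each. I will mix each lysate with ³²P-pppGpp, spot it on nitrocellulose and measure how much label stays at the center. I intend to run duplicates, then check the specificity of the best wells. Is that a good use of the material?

Spend the second aliquot on a complete pass with 100 µM unlabeled GTP. Host and overexpressed GTP-binding proteins also capture pppGpp, which can raise the background and widen a plate's spread. A selective receptor may then miss your cutoff and never reach the specificity test. GTP should suppress that background while sparing the receptor.

1. Pilot both conditions with empty vector, a GTPase and a known selective binder. The first two signals should fall while the binder stays distinct. Otherwise, titrate GTP.
2. Screen every lysate with and without GTP before repeating anything.
3. Calculate Z = (fraction bound − plate mean)/plate standard deviation for each plate and condition, excluding controls.
4. Advance wells above 2.5 in either pass. Hits that persist or appear with GTP may be selective, while those that vanish probably bind both nucleotides and may still be real targets.
5. Inspect raw fractions, since a narrower spread alone raises Z, and confirm with purified proteins.

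Evidence for the gain is thin, so I cannot predict how many extra receptors you will find.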